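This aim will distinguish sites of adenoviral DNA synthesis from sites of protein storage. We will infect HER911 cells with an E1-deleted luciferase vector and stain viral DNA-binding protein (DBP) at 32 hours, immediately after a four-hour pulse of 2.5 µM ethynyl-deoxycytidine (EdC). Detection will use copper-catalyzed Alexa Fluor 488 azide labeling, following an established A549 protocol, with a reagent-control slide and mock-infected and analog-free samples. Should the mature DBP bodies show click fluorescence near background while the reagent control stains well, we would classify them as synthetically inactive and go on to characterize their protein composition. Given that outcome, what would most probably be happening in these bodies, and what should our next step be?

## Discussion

My first question is whether this vector can replicate at all. HER911 cells supply E1, so it should, and mature DBP bodies suggest that it has. Late bodies could really have stopped synthesis, but a four hour pulse in a productive infection ought to label some viral DNA. Poor access seems a small risk because the azide is small, and the reagent slide argues against failed chemistry.

That slide doesn't show that these cells can put EdC into DNA, though. The protocol comes from A549, and labeling depends on each line's nucleoside metabolism. In human cells, much of the signal from EdC actually enters DNA as EdU, after deamination by cytidine deaminase or dCMP deaminase. Those activities vary widely between lines. A lung carcinoma line could convert it well while a line derived from embryonic retina converts very little, especially at only 2.5 µM. I don't know the enzyme levels in HER911, but a shortfall would give exactly this outcome, and the sample without analog would only define background.

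The mock infection can help separate the explanations. A growing culture should contain many S phase nuclei that label brightly in four hours. If those are dark too, darkness in DBP bodies says nothing about synthesis. EdU would bypass the deamination step and test the bodies directly.

My best reading, with moderate confidence, is that the bodies are still replication compartments making viral DNA, and that HER911 cells incorporate EdC too poorly to reveal it. Before characterizing their proteins, I would inspect the EdC-pulsed mock nuclei and repeat the same infection and pulse with EdU alongside EdC. Labeling with EdU would establish the false negative. I would call the bodies inactive only if they stay dark with an analog that clearly labels other replicating DNA in these cells.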